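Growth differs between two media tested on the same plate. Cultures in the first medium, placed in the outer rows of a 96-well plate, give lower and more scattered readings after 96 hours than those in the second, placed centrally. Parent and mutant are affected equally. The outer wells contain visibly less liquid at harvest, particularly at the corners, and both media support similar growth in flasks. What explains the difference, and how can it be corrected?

The difference is almost certainly an edge effect. Evaporation concentrates the medium in the outer wells and slows growth, and only the first medium was placed there.

1. Fill the perimeter wells with 200 µL of sterile water or PBS and use only the inner 60.
2. Alternate or randomise media and strains across those wells, so that position cannot mimic a treatment effect.
3. Incubate in a humidified chamber and open it as little as possible. If you need all 96 wells, use a plate with a fillable moat.

Repeat on two or three plates, where the media should now agree as they do in flasks. If scatter persists, grow one culture in one medium across a whole plate to map any remaining evaporation or temperature gradient.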